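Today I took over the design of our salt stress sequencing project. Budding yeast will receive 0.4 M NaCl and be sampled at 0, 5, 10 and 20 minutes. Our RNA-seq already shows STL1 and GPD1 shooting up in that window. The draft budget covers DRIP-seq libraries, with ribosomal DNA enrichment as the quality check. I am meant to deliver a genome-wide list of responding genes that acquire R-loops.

Sequencing cannot recover hybrids lost before library preparation. My targets are all abruptly induced, which is where DRIP can come up empty, probably because unstable hybrids disappear from unfixed DNA. I could have excellent ribosomal DNA peaks and still miss the response.

I will budget for R-ChIP with a sequencing readout. Cells expressing FLAG-tagged RNase H1 get 1% formaldehyde at each time point, in their medium and before any spin. After 10 minutes I quench with glycine, lyse, sonicate, set aside input, immunoprecipitate the tag, wash, reverse crosslinks and build libraries.

Empty-vector cells need the whole time course too, because heavy transcription alone creates ChIP peaks. A gene makes my list only if its input-normalized signal exceeds time zero, the matched empty vector and intergenic background. I will avoid scaling to housekeeping genes, which stress can repress.

These will be candidates, since I am mapping an enzyme that binds hybrids and can also remove them. Its advantage under salt stress is unproven, so I will first try both methods by qPCR at STL1.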